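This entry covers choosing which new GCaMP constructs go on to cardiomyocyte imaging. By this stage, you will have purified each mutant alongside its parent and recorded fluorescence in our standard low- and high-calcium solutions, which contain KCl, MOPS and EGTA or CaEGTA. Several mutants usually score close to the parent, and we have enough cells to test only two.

1. Discard nothing yet. Our standards lack cytosol's magnesium, which can multiply calcium-free fluorescence severalfold while sparing saturated fluorescence.
2. Repeat both readings at matched protein concentration with 1 mM free Mg²⁺, allowing for chelation. Include every construct, because one mutation can transform magnesium sensitivity.
3. Rank by saturated divided by calcium-free fluorescence in these solutions, because apparent ties may separate widely.
4. Test the best two against the parent in cardiomyocytes, because the supporting evidence covers few sensors and gains vary with cell type.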